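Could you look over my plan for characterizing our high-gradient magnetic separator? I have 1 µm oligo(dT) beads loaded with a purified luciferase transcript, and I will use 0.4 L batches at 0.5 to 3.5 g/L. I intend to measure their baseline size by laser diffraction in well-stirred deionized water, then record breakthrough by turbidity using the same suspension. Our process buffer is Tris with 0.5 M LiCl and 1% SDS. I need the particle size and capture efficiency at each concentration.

Move both measurements into your process buffer. Water looks like the safe baseline because salt screens repulsion, but loaded beads can gather there into agglomerates of around 3–6 µm within minutes, with stirring unable to stop them. In your buffer, expect a little over 1 µm. Water could give you an inflated size, an optimistic efficiency and a concentration trend that really reflects agglomeration.

1. Make single, loaded beads your design case, since they are the hardest to capture. Do not substitute plain carboxyl beads, whose stability in water says little about yours.
2. Give each batch one minute of probe sonication at about 50 kW/m³ just before use. Set the probe by heating water and applying P/V = ρ·cp·ΔT/Δt, using water's density and specific heat capacity. Aim for about 0.7 °C per minute.
3. Start at 3.5 g/L, where trouble will appear soonest. Keep stirring, take sizes at time zero and every five minutes, and inspect a drop microscopically.
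4. Sample the feed for size throughout each breakthrough run. Growth improves capture and reduces turbidity without any change in bead mass. If you see it, resonicate or put the measured distribution into your model.
5. Disperse stored batches afresh, even after one night refrigerated in buffer. Freezing and especially drying also produce agglomerates. Freeze-dried beads can be recovered with ten seconds at about 1,350 kW/m³ in 15 mL.
6. Compare binding capacity before and after sonication. The lower dose should preserve it, while the higher dose and drying are untested. Check transcript integrity too, as that is unknown.

Treat these sizes as guides from one bead type. The likely explanation is that RNA bridges beads and adsorbed SDS protects them, which you can probe with unloaded oligo(dT) beads and buffer without detergent. Assess lysates and dilute wash or elution buffers individually.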